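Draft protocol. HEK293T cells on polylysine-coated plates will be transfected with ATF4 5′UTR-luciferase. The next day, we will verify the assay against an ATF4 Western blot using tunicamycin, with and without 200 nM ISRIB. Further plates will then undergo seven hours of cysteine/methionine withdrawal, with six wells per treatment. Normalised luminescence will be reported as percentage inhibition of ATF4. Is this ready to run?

Comments. The verification and the experiment use different stimuli. A substitute measurement earns trust only where it has been checked, because elsewhere its response may shrink or cease to follow the thing it represents. Normalising can then disguise how little signal there was to lose.

Your substitute is luciferase, and withdrawal induces it relatively weakly, which may help explain why it exaggerates inhibition there. You could pass the verification and still report a complete block that never occurred.

Under cysteine/methionine starvation, ISRIB can hold this reporter at baseline while endogenous ATF4 is only partly reduced. Agreement under tunicamycin doesn't transfer, so amend the plan before running it.

1. Extend the blot to starved and fed cells, with and without ISRIB, keeping tunicamycin as the reference for a full block.
2. Collect both readouts at seven hours.
3. Inspect fold induction before normalising, and distrust percentages when the rise is close to the scatter between wells.
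4. Calculate the fraction of the induced signal removed by ISRIB separately for each readout.
5. Present both fractions, and rest any statement about ATF4 protein on the blot.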